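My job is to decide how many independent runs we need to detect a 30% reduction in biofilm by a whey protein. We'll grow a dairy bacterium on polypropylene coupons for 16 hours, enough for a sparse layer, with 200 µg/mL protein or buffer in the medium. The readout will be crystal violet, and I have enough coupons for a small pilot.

Before counting runs, I need to define the difference being tested, because the treatment itself might register as signal. If I estimate that contribution without cells, and cells suppress it, I'll overcorrect every time. Replication would just make me surer of a biased number.

In plates, protein can stain more in sterile medium than in cultures, probably through adsorption. I don't know that whey protein on coupons does so, but with a sparse layer, subtracting it could supply the whole 30%.

So my pilot will include inoculated and sterile coupons, each with protein and with buffer. Both cultures get the sterile buffer blank, and I'll size the experiment from the between-run variation in their difference. Protein-only staining gets reported separately. If it rivals the reduction we're seeking, it could also mask a real effect, so I'll budget coupons for viable counts of attached cells.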